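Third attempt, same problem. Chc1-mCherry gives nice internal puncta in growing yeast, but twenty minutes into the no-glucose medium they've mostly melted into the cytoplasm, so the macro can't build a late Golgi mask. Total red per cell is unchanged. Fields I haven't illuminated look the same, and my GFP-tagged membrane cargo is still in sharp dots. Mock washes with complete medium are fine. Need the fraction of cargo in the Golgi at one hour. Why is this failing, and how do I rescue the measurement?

Your marker is responding to the starvation. Clathrin is a peripheral coat, and it and its adaptors leave the late Golgi and endosomes when glucose withdrawal lowers cellular energy. Constant total red and your controls fit that well. Adjusting the threshold won't help, because the remaining puncta represent a biased subset of the Golgi.

I'd build the mask from an integral membrane protein, starting with Sys1-mCherry at its own locus. Kex2-mCherry or N-terminally tagged Tlg2 is worth making in parallel, and mScarlet-I helps if they're dim. Avoid Sec7, Gga2, AP-1 and PI4P probes, which also depend on recruitment to the membrane.

Integral markers can cycle through endosomes, so validate yours in one pilot. Check that it overlaps well with Sec7 or Chc1 in fed cells, then that it stays punctate and out of the vacuole at 20 and 60 minutes. Comparing it with an endosomal marker such as Nhx1 at one hour will show whether the compartments remain distinguishable.

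For the measurement, take whole-cell stacks at about 0.3 µm spacing, capturing both colours at each plane. Make the mask from red alone, subtract background, and divide green intensity inside the mask by total green per cell. Use the new marker for fed cells too, with 50 to 100 cells in each of three cultures. Record mask volume as well, since a shrinking mask lowers the fraction by itself. Keep glucose out of the mounting medium, because the response reverses within minutes.

If you can't build a strain in time, fix at one hour and immunostain for an integral resident such as Kex2 or Tlg2, provided you can get a good antibody. Your existing images can still give the fraction of cargo in puncta, although calling those puncta Golgi will have to wait for the new marker.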